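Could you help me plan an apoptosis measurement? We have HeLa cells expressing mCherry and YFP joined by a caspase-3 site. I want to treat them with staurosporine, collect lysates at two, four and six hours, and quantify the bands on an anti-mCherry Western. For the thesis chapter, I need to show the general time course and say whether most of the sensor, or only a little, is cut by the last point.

Use anti-mCherry for the general time course, but allow that it may greatly understate the amount cut. With mCherry–YFP reporters from lysed virus particles, it reads several-fold below anti-GFP, and a transfer-free release assay matches the higher reading better. The same gap isn't established in cell lysates. Split a partly cleaved HeLa sample between two lanes, use one antibody on each, and compare fragment/(fragment + full-length) below saturation. A much smaller mCherry fraction means you have the gap too. Decide between "most" and "a little" from the anti-GFP blot alongside a transfer-free assay.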